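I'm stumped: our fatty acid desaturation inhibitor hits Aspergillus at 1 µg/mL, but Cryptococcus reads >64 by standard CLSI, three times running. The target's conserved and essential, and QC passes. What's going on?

My best bet is the atmosphere. CLSI uses air, while tissue has about 5% CO2, which can sensitize Cryptococcus to azoles and desaturation inhibition, possibly by remodeling its membranes. Repeats and passing QC can't reveal that.

This may not hold for your compound, so run parallel plates from one inoculum in air and 5% CO2, both at 35°C in RPMI-MOPS without serum or Tween 80. Include fluconazole. Read at 48 and 72 hours, scoring 50% and complete inhibition against each plate's growth control, and check that controls grew well and pH held. Trust a reproducible drop of fourfold or more, report both MICs and keep Cryptococcus if potency approaches that against Aspergillus.

Partial inhibition or late regrowth suggests trailing or compound decay, so preincubate drug in medium for 72 hours and test it on Aspergillus. Look for precipitate too, as 64 µg/mL may never have dissolved.

If CO2 doesn't help, compare an afr1 deletion strain with its parent. A fourfold or greater drop points to efflux, which chemistry would need to address. If nothing shifts, measure cell-associated compound by LC-MS.

Good accumulation would point to the enzyme, since a few binding site differences can make a conserved target insensitive. Check whether treatment raises the ratio of saturated to unsaturated fatty acids, or compare both desaturases in a Saccharomyces ole1 mutant. Confirm that oleate rescues Aspergillus as well, in case that activity is off target. If the cryptococcal enzyme is insensitive, screen analogues or pursue this as a mold compound.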